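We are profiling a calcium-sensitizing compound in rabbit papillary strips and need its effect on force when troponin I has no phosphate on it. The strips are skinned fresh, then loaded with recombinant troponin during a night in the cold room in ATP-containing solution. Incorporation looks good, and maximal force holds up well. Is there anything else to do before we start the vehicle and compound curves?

Yes, treat the loaded strips with lambda phosphatase right before recording. Otherwise, you may test muscle in which roughly half the troponin I is phosphorylated, probably because the tissue's own kinases keep working in the cold room. Treating before loading would let phosphate build up again.

Remove ATP with rigor washes, switch to EGTA-free buffer containing 1 mM MnCl₂, and use 3,000 units/mL for one hour at room temperature. Wash back into relaxing solution and begin. This advice rests on limited rat evidence, so compare treated and untreated rabbit strips on a Phos-tag blot.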